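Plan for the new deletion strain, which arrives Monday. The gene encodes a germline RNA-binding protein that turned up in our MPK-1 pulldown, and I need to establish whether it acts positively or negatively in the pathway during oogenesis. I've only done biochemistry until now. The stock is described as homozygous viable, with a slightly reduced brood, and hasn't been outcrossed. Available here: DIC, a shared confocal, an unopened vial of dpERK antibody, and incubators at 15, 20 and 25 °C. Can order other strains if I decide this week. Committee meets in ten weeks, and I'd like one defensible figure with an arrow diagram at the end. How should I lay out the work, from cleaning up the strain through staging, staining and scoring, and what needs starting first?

Start outcrossing Monday and order sensitized strains now, because genetic interactions will give your arrow its sign.

1. This week, request let-60(ga89) and mpk-1(ga111) from the CGC, temperature-sensitive gain and loss of function respectively. Generate N2 males, design genotyping primers, order marker antibodies and check linkage to your gene.
2. In weeks 1 to 3, outcross four times at 20 °C, following the deletion by PCR, then homozygose and freeze. Meanwhile, practice staining dissected N2 gonads, using formaldehyde then cold methanol, and antibody around 1:400. Fix within five minutes to preserve phosphorylation.
3. In weeks 4 to 6, build both doubles at 15 to 20 °C. Stain the single mutant 24 hours after mid-L4, confirming sperm are present, since they drive proximal dpERK. Prelabel mutant and N2 gonads with different markers, then pool for dpERK staining.
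4. In weeks 7 to 9, compare wild type, singles and doubles at 20 and 25 °C. Blind-score oocyte number, size and pachytene arrest, and measure dpERK separately in early pachytene, midpachytene, the loop and proximal oocytes at fixed confocal settings. Aim for 20 gonads per genotype in each of three replicates.
5. In week 10, assemble images, quantification and model.

A negative regulator should enhance the small oocytes of ga89 and may suppress ga111, while a positive one should do the reverse. Trust these crosses over extra dpERK in the loop, since Ras-driven small oocytes are linked to activation in early pachytene. Losing the MPK-1 substrate RSKN-1 raises loop dpERK yet suppresses ga89 and enhances ga111, and your protein could do likewise. Interaction without altered dpERK suggests action downstream or in parallel, so draw that arrow dashed. If crosses slip, use RNAi against your gene in both backgrounds.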